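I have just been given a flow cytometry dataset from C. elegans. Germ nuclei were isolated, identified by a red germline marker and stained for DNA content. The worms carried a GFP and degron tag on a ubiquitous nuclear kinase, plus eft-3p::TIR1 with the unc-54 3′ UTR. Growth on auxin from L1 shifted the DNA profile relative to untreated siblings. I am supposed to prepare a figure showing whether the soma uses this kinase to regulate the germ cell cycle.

Gating on germ nuclei tells me where the effect appears, but the kinase could have been lost right there. This supposedly somatic driver can deplete germline targets strongly, and omitting auxin or TIR1 would remove the phenotype wherever it originates. The evidence rests on one target under long exposure, and labs disagree, so I must check our kinase.

I need GFP intensity within the germline gate at the same dose, duration and stage, confirmed by imaging intact gonads. Tagged worms without TIR1 supply the reference. Untagged worms with the driver and marker supply the background. The fraction remaining is (test − background)/(reference − background). I will include untreated siblings, since TIR1 can cause partial loss without auxin.

Next I will repeat both measurements with sun-1p for germ line, ges-1p for intestine and lim-7p for sheath. A shift with sun-1p would indicate a germline role. A shift with a somatic driver, while germline kinase stays intact, would support control from the soma. For now, my legend will say that the site of action is unresolved.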